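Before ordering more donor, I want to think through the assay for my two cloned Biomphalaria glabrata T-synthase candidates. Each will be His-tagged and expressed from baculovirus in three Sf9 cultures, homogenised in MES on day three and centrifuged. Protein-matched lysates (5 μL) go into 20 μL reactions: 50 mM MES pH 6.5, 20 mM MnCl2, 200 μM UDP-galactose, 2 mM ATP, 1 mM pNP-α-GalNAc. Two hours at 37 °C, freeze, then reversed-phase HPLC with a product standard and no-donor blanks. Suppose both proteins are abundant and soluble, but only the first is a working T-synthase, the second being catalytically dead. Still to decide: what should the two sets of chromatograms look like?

Sf9 cells have some core 1 galactosyltransferase activity of their own, and these are crude lysates, so even the dead candidate may come with a little product. The no-donor blanks won't reveal that, since the host enzyme also needs UDP-galactose. To blur the comparison, though, host activity would have to rival an abundant, working recombinant enzyme. That is unlikely three days into an infection that suppresses host protein synthesis, and both protein-matched sets carry similar background.

All three cultures of the first candidate should therefore give a clear Galβ1-3GalNAc-α-pNP peak, co-eluting with the standard and probably just ahead of the acceptor. Acceptor will remain the largest pNP peak, because 200 μM donor can convert at most 20% of it, or 4 nmol per reaction.

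The second candidate should give essentially unchanged acceptor, with a small product peak or none detectable. The blanks should be flat or nearly so at that position. I'll read strong, donor-dependent product as a working T-synthase, and won't credit a trace to the second protein.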